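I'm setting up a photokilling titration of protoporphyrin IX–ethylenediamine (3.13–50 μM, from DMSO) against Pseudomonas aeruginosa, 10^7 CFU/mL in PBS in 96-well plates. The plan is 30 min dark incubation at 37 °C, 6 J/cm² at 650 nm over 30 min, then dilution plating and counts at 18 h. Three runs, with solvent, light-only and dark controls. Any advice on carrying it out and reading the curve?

Run it as planned. If the compound works, survival should fall with concentration in the illuminated wells, while the solvent and light-only controls stay near the starting count. The gap between light and dark counts at each concentration is your photokilling.

Could the porphyrin bleach during exposure and look weaker than it is? Some may, but 6 J/cm² is a modest dose at a wavelength it absorbs weakly, and every well gets the same light. More to the point, you're measuring how much killing a given starting concentration delivers under this exposure. Any bleaching is part of that performance, so the curve stands. Just report the wavelength, fluence and time with it.

At the bench, match DMSO across all wells, ideally at 1% or less, keep volumes equal and work in dim light. Check that each well receives about 3.3 mW/cm², and keep the dark controls on a separate, foil-wrapped plate at the same temperature. Mix before sampling, then promptly plate a full tenfold series, since survival could span several logs.

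Plot log10 reduction relative to the solvent control against concentration, showing all three runs. Plating 100 μL undiluted gives a detection limit of 10 CFU/mL, or about six logs of range, and empty plates should be recorded as below that limit. A useful summary is the lowest concentration giving a three-log kill with little dark toxicity.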